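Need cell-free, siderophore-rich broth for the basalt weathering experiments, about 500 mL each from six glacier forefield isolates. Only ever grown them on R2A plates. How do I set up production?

Use a defined medium without added iron, and pilot 20 mL cultures first, since some isolates may not produce.

- Try glucose and succinate separately at 2 g/L, since a good producer can look negative on either. Use 0.5 g/L ammonium chloride, 0.2 g/L magnesium sulfate, 0.5 mM phosphate and 20 mM MOPS at pH 7. Add vitamins and 0.5 g/L casamino acids for poor growers.
- Inoculate washed cells from R2A and shake at 150 rpm at their usual temperature. Follow production with the Chrome azurol S assay for two weeks. If yields stay low, try another substrate or more phosphate, diluting supernatant and blank fivefold in water to limit phosphate interference.
- Scale producers to 600 mL of their best medium in acid-washed 2 L polycarbonate flasks, harvesting when activity plateaus.
- Centrifuge, filter through 0.2 µm PES and freeze at −20 °C.

Process each uninoculated medium identically as your weathering control, and match the pH of all broths, because medium components and acidity also dissolve basalt.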